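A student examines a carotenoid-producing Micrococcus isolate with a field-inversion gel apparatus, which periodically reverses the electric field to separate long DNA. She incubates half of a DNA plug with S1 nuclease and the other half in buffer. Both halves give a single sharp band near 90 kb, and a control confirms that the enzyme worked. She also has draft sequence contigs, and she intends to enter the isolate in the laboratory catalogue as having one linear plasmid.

Probe for each candidate replicon separately, on a membrane that includes the wells, before making that entry.

**Question 1. With active enzyme, how could one band represent two plasmids?**

Answer: Large circles can stay trapped at the origin under field inversion too. S1 would release a 90 kb circle as a 90 kb linear molecule, right on top of the plasmid already visible. Her gel therefore establishes only "at least one."

**Question 2. How should she set up and read the blot?**

Answer: She should design unique probes from contigs that do not join the chromosome, exclude cross-hybridization, and probe both lanes. A trapped circle gives signal in the buffer-only well and in the S1 band. A freely migrating plasmid gives signal in both bands. Finding these two patterns with different probes reveals two plasmids.

**Question 3. Is the freely migrating plasmid necessarily linear?**

Answer: No, because some circles enter gels untreated. She should choose an enzyme that cuts once, say 30 kb from a putative end. A circle yields one 90 kb fragment. A linear molecule yields 30 and 60 kb fragments, of which her probe may show only one.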